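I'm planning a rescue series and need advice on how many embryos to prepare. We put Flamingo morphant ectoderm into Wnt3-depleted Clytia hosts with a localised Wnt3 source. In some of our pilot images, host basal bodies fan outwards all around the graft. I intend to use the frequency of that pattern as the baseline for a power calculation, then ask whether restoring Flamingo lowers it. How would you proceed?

Your baseline may be counting failed integration, which can create an aboral pole without Flamingo loss. Rescore the pilot from actin side views of uncompressed embryos, with basal bodies hidden. Set aside and tally grafts showing protrusion, rosettes or a smooth ring of elongated cells, including controls. Base your calculation on flush, unflagged grafts well away from the Wnt3 source, which can mask reversal. Make the endpoint aboral reversal with normal oral and lateral neighbours. Support for that pattern is limited, so verify it in flat, injected mosaics before scaling up.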